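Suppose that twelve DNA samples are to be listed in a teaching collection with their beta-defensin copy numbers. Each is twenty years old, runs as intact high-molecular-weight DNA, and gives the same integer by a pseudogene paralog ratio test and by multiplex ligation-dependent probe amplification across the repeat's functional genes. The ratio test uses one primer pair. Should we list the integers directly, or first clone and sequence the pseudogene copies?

Age might suggest degradation, but the DNA is intact.

A less obvious concern is counting through one pair of binding sites, because members that differ there can escape on every attempt. A pseudogene copy with a primer-site variant may fail to amplify, leaving a crisp integer that is one too low. On its own, a ratio-test call of three would therefore leave four open.

For that error to survive, however, the count must rest on those primers alone. Here the ligation probes recognise other sites and would still register the copy, making the two methods differ by one. They agree in all twelve samples.

List the integers directly as confirmed copy numbers, and name both methods. Cloning is useful for explaining discordant samples, and this collection has none.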